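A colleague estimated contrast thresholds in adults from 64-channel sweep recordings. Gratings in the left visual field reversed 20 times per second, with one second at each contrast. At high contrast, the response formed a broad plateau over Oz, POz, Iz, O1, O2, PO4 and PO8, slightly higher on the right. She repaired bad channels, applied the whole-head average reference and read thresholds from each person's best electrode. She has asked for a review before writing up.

A reference removes whatever it has in common with the recording electrode, whether that is noise or response. When a central grating produces a compact peak at Oz, the surrounding sites share much of the background but less of the response. Subtracting the mean of Oz, O1, O2, POz and Iz can then give better z-scores than the whole-head average.

Her map, however, shows a broad, right-leaning plateau that covers all five of those sites. Their mean contains nearly the full response, so subtracting it would leave very little to detect. The whole-head average is the right choice here, and she should proceed as usual.

1. Keep the channel repairs and the average reference, so that faulty electrodes do not contaminate the rest and the broad response is largely preserved.

2. At each contrast, average the trial waveforms before taking the Fourier transform. This suppresses activity that is not locked to the stimulus.

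3. Read the amplitude at 20 Hz, the reversal rate. Take 13 to 18 Hz and 22 to 27 Hz as the twelve noise bins.

4. Subtract the mean noise amplitude from the 20 Hz amplitude, and divide by the standard deviation of the noise bins to obtain z.

5. For each person and condition, keep the electrode whose mean z is greatest over the higher-contrast half of the sweep. A site on the right would be unsurprising.

6. Working from high contrast to low, mark as threshold the last nonsignificant step for which three or more of the previous four steps have z above 2.33.

Her report should state how many estimates failed and, if runs were repeated, how well they agreed. She should call the values EEG thresholds, since treating them as limits of perception would need a separate behavioral check. Her referencing needs no revision.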